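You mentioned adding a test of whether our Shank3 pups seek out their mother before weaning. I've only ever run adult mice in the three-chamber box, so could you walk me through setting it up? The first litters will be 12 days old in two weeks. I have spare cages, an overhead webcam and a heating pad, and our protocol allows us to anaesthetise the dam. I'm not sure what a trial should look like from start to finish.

I'd run a two-choice test between the anaesthetised mother and an unfamiliar lactating female if you can get one and your protocol covers her. Otherwise, use the mother versus an empty end, which measures approach but not recognition. Pilot it on a spare litter, because P12 pups crawl slowly and their eyes are usually still shut.

1. Use a clean cage, about 30 by 20 cm, with the webcam overhead. Mix 30 cc of the litter's own soiled bedding with 100 cc of clean corncob and spread it evenly, saving enough for every trial. Without that familiar smell, pups this age may freeze even with their mother present. Mark a central start and equal zones at each end. Warm the floor evenly to about 30°C, since a warm spot will attract pups.

2. Move the litter to a holding box at 32 to 34°C for a fixed separation of about 15 to 30 minutes, staggering pups to keep it equal. Check that the pad doesn't switch itself off.

3. Anaesthetise the dam with your approved regimen. An injectable is easiest, as she would wake quickly off isoflurane. Apply eye ointment, keep her warm and watch her breathing. Lay her at one end, in the same posture each time, with her nipples covered or facing away so pups don't latch.

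4. Start recording and place one pup in the centre, facing a side wall. Leave it for three minutes.

5. Weigh and mark the pup, then move it to a second warm box. Discard the bedding, wipe the floor, let it dry and lay more of the same mixture. Balance the dam's end across pups.

6. Return the litter once the dam is fully awake and walking, and confirm that she nurses.

The bedding ratio is a starting point, so check that most pilot pups set off. If they move but arrive late, allow five minutes for everyone.

Score blind to genotype, recording first choice, latency to contact and time in each zone. Measure distance moved and immobility too, since a motor deficit or freezing in Shank3 pups could look like low social interest. Treat pups that never arrive as censored at the cutoff, compare littermates, and include litter in the model.

If anaesthesia proves awkward, home bedding versus clean bedding is a simpler, well-established alternative, although it tests attraction to nest odour.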